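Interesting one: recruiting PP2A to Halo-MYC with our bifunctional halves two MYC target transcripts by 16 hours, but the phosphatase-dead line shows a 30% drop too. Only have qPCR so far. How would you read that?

I'd read it as mostly independent of the recruited phosphatase's activity, with a possible catalytic contribution on top. The gap between 50% and 70% remaining is only about half a qPCR cycle, so it needs at least three biological replicates, each line against its own vehicle.

There are four likely explanations for the shared drop:

- There is less Halo-MYC. Chloroalkane bifunctionals can deplete some Halo fusions without dephosphorylating them, so first blot total Halo-MYC against a loading control across a dose series. Fading in active, dead and recruiting-tag-only lines points to the compound. If it fades without dephosphorylation, try a non-covalent pairing such as bromoTAG and dTAG with BDPIC.
- The compound acts without PP2A, because occupying Halo perturbs MYC or because 16 hours of dosing stresses the cells. Test each ligand alone, a matched nonbinding analogue and parental cells. If these reproduce the drop, lower the dose or shorten the exposure.
- Tethering a bulky protein obstructs MYC. Recruit the tag alone or an inert fusion, and compete with excess free recruiter ligand. If the inert fusion works with MYC levels unchanged and competition rescues, treat that effect as your baseline or try another linker.
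- The dead line still delivers some activity, through an incompletely inactive mutant or, depending on your design, endogenous PP2A. Assay a pulldown with and without okadaic acid, and change the mutant if it is active.

The next informative experiment is a time course in both lines at 1, 2, 4, 8 and 16 hours, including the nonbinding analogue. Blot for pS62, pT58, total MYC and the phosphatase construct, since unequal expression could also explain the gap. Removing the S62 phosphate can promote MYC degradation, so normalise phospho to total and include a 2 to 4 hour treatment with 10 µM MG132.

Take RNA in parallel and measure five or six targets, MYC itself and a couple of unrelated transcripts. Intronic primers will reveal early transcriptional changes. Check your reference genes too, because GAPDH and ribosomal genes can respond to MYC.

An early fall in pS62 relative to total MYC only in the active line, followed by a larger transcript drop, would support catalysis. If the lines remain indistinguishable but MYC levels hold and competition rescues both, you have recruitment-dependent inhibition, which is still useful.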